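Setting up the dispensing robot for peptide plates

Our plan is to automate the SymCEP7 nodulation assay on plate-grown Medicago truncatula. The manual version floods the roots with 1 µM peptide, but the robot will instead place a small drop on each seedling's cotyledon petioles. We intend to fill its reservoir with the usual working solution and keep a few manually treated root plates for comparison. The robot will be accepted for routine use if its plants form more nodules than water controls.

Nodule counts in this assay can move in either direction, depending on the dose and where it lands. At 1 µM, SymCEP7 pushes counts up on root application and down on petiole application. On petioles, 100 nM leaves counts detectably unchanged from controls in neither direction, while 10 pM to 10 nM raises them. A perfectly accurate robot would thus fail our acceptance test if loaded with the usual solution.

1. Fill the peptide reservoir with filter-sterilized 10 nM SymCEP7, made from one part 1 µM solution and 99 parts sterile water. This matters more than any instrument setting, as it puts the drops within the promoting range.
2. Load water for the controls in a separate reservoir with separate tips. Shoots respond to picomolar peptide, so slight carryover could raise the baseline.
3. Use seedlings grown on sloped, nitrogen-free Fåhraeus plates at 23°C with 16 hours of light. Their shoots must stand free of the agar, or the drops will wick away.
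4. Treat the manual root plates with 500 µl of 1 µM peptide, since the reservoir concentration gives no measurable gain on roots. Do this about 48 hours ahead of inoculation. That interval has had little testing, so compare it with a shorter one before trimming the schedule.
5. Have the robot deliver 10 µl to the petioles when the seedlings are four days old. No advance treatment is needed for this route.
6. Apply 500 µl of Sinorhizobium meliloti Sm1022 at an OD600 of 0.01 to the roots as plates leave the deck, and inoculate the manual plates too. This order ensures that the first drop never comes later than the bacteria.
7. Book the robot for five daily top-ups, each returning the drop to 10 µl, to replace lost liquid.
8. Score nodules on day 14 after inoculation, and accept the robot if its 10 nM plants outnodulate its water controls.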